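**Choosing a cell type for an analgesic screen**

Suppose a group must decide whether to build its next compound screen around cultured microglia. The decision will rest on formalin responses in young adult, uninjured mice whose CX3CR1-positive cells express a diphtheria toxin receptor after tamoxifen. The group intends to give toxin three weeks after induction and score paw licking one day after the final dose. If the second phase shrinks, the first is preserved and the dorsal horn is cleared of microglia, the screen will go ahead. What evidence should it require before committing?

Move the formalin test to a day when microglia are still depleted but macrophage counts in the dorsal root ganglia (DRG) and paw skin are normal. Day 3 after the final toxin dose is the starting point. Toxin can deplete DRG macrophages despite the three-week interval, which protects only populations replaced during it. A day 1 test could therefore credit microglia with another cell's contribution and misdirect the screen. DRG numbers can recover by day 3, while spinal microglia can stay largely absent through day 4.

1. Give four intraperitoneal tamoxifen doses of 150 mg/kg, 48 hours apart, and wait at least three weeks.
2. Give toxin at 50 µg/kg, trying two doses 48 hours apart first. Include toxin-only controls.
3. In a pilot, collect tissue on day 2 and the intended test day. Stain dorsal horn and lumbar DRG for Iba1, and paw skin for F4/80.
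4. Keep the schedule if only microglia are depleted throughout. If DRG or skin counts dip, choose a day after they recover while microglia remain low, sampling later if necessary.
5. Inject formalin and score behaviour on that day, then stain the same three tissues from the tested mice.

The shape of the formalin response cannot replace these stains. Macrophage depletion with clodronate can also reduce the second phase and spare the first, although the phase affected varies between laboratories. Nor is intraperitoneal clodronate a dependable control, since it can leave DRG macrophages in place.

The schedule is based on cell counts, and its effect on behavioural results is not established. Restored numbers do not guarantee restored function, and the design does not distinguish spinal from brain microglia.

The group should commit to a microglial screen if licking is reduced within a verified window. If no window covers the assay, it should assign the effect to the combined loss and obtain evidence from a more selective method first.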